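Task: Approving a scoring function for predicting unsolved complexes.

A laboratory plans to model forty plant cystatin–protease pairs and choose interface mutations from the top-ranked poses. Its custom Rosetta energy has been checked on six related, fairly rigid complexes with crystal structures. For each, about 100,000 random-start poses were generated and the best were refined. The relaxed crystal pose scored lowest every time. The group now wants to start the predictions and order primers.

Likely problem: The mutation choices depend on a check biased towards passing. Refinement only captures poses within about 3–4 Å interface RMSD of a funnel. The native starts inside its own, while deeper rivals must be hit by luck. Polishing top clusters or comparing halves of the run cannot exclude unvisited basins.

Remedy: Retest each solved complex first.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts.
2. Choose three temperatures from a pilot scan, with the coldest mostly bound and the hottest mostly unbound. Seek overlapping energy distributions and about 25% swap acceptance.
3. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is that partner's largest centre-to-surface distance.
4. Run four independent, randomly started simulations of five million steps, attempting swaps and saving poses every 1,000 steps. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces and capping erases local differences.
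5. Discard the hottest level and poses with low-resolution interchain scores above +10. Refine all the rest, roughly 36,000, because low-resolution ranking is unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements as the reference.
7. Plot interface energy (complex minus separated partners) against interface RMSD for both sets. Measure native recovery by counting decoys below both the reference's median energy and its 75th-percentile RMSD.
8. Confirm repeated binding and unbinding, agreement between simulations, and densely populated funnels.

Decision: Pass a target only if the search converges and the native remains clearly lowest. A clearly deeper non-native basin means failure, and anything else is inconclusive. If binding requires backbone movement, check for clashes before blaming the score.

Passes remain provisional, because low-resolution scoring can steer sampling away from all-atom minima and the false-pass rate is unknown. Identically refined ZDOCK poses provide a cheap, gentler cross-check. Resolve failures before ordering primers.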